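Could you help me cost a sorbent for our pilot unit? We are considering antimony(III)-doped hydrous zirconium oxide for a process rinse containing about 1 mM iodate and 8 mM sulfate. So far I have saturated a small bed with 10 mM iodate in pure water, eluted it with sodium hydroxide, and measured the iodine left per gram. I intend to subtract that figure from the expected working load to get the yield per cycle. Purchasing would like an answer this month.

Please hold off on that subtraction, as it could make you reject a usable sorbent. Your rinse will probably load only a few tenths of a millimole per gram, which is comparable to the residue left by concentrated pure iodate. The calculation would therefore show little or no yield. Yet that residue largely fails to form in more dilute, sulfate-bearing feed, plausibly because sulfate also competes for the sites that bind irreversibly. Budget provisionally for modest capacity and almost complete release, then confirm both as follows.

First, and above all, load an unused bed with the rinse itself at its normal pH and intended contact time. Matching its salinity with chloride or nitrate will not reproduce the competition from sulfate.

Second, sample the effluent until it levels off at the feed concentration, continuing through any overshoot. The loading is q = Σ(C₀ − C)ΔV/m, with C₀ and C the inlet and outlet concentrations, ΔV each sample's volume and m the sorbent mass. Negative terms represent displaced iodate and belong in the sum. Measure iodide as well, because antimony(III) reduces a little iodate. Iodide escaping during loading would otherwise count as bound iodate, an error that matters more when uptake is low.

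Third, give the bed a short rinse and elute with 0.1 M NaOH until hardly any more iodine emerges. Divide the moles eluted by the moles bound. If some are missing, analyze the solid before calling them retained.

Fourth, wash out the alkali and run 0.1 M HCl through until the pH leaving equals the pH entering. This reprotonates the hydroxyl groups responsible for exchange. A salt wash restores only about half the uptake.

Finally, repeat for several cycles. Report the first on its own, since its recovery may be lower, and base running costs on the later ones. The evidence is limited to small columns, so recheck recovery in the pilot bed.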